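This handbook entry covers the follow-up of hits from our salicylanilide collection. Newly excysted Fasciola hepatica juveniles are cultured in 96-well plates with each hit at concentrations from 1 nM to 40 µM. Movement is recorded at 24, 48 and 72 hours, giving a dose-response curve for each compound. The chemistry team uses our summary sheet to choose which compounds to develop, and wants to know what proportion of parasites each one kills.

Stain the parasites for viability before entering any figure for killing. Salicylanilides can stop movement at nanomolar concentrations yet leave juveniles alive for days at about a thousand times that level. A weaker inhibitor of movement may be the better killer, so ranking by IC50 can send the chemists after the wrong compound.

1. Set up solvent wells and wells of a susceptible strain in 40 µM triclabendazole for 72 hours. These provide living and dead references for the dyes.
2. Compare each movement reading with solvent wells from the same time point, through to 72 hours. Untreated activity changes with age, and some compounds act slowly.
3. Directly after the last recording, rinse the same juveniles three times in 37°C phosphate-buffered saline. This removes medium that could interfere with staining.
4. Add fluorescein diacetate (0.5 µg/mL final) and propidium iodide (4 µg/mL final), and hold at 37°C for 20 minutes away from light. Active enzymes turn the first dye green, while the second enters damaged cells and stains them red.
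5. Image both channels. Record green-only juveniles as viable, red-only juveniles as dead, and doubtful ones separately, so that uncertainty stays visible.
6. Accept the plate only if the solvent reference is green and the killed reference is red. Otherwise, the colours cannot be interpreted.
7. Calculate 100 × viable juveniles / juveniles examined. Show counts and replicates at each dose, because small groups give imprecise percentages.
8. Enter motility inhibition and viability in different columns. Mark still, green juveniles "immobilised but viable", and keep "flukicidal" for confirmed death.
9. For unstained plates, enter the number moving and "survival not determined". No conversion exists, and another movement assay cannot supply one.

Staining describes the parasite at that moment and does not establish infectivity or recovery. Test recovery by drug washout and further culture. Validate this procedure afresh for adults or other species.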